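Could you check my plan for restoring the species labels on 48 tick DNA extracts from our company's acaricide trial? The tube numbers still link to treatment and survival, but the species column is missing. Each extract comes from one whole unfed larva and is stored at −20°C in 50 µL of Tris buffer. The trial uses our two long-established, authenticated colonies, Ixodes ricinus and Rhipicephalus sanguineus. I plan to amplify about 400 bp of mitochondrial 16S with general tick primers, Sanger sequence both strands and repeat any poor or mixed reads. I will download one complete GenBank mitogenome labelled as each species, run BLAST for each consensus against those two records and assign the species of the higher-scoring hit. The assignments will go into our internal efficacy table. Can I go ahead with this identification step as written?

Choosing the better of two BLAST hits assumes that every sample belongs to one of the two candidates. That would be unsafe for field ticks, but these larvae come from two authenticated colonies, so the assumption holds.

Mitochondrial identification can also fail through hybridisation or close relatedness. Ixodes and Rhipicephalus are deeply separated genera that do not interbreed, and 400 bp of 16S distinguishes them easily. Rhipicephalus sanguineus is a species complex, so the downloaded record might represent a different lineage from the colony, but it would still match far better than Ixodes. The same reasoning covers confusion between I. ricinus and its close relatives.

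A single larva yields little DNA, but mitochondrial targets are abundant and frozen storage in Tris is suitable. Unfed larvae contain no host blood meal. Those killed by treatment may have degraded DNA, although the short amplicon and planned repeats address that. Sequencing both strands and repeating mixed reads also covers most base-calling and contamination problems.

The remaining assumption is that the GenBank labels are right, since they are supplied by submitters. To reverse a call here, however, a record would have to be grossly wrong, such as belonging to another genus. That is unlikely for a complete mitogenome, and one such error would be conspicuous in the ordinary BLAST output, with one group of extracts matching neither reference closely.

Finally, the tube numbers still link to treatment and survival, so restoring species requires no guesswork about the other columns.

Yes, the identification step can go ahead as written. Each readable consensus should match one reference far better than the other, and confidence is high that this will recover the correct colony labels for the efficacy table.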